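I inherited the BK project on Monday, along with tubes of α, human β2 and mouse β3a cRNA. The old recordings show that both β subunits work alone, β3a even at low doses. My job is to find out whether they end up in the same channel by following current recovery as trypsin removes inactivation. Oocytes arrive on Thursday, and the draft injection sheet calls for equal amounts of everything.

What would that sheet get me? I might expect β3a to stand out, since it inactivates two to three times faster. But under competition β2 has an advantage of about fourfold or more, so I would see essentially β2 currents and probably blame a good tube.

I'll rewrite it with one part α, one part β2, and 4, 8, 12 or 24 parts β3a. Both β stocks should be made side by side and used throughout Thursday's batch.

Those amounts, Q2 and Q3, still need translating into β2's effective share: p = sQ2/(sQ2 + Q3). I'll allow just one advantage factor, s, for the entire series.

My single-β digestions will provide τ2 and τ3, which should differ about sevenfold, and hence a = exp(−t/τ2) and b = exp(−t/τ3). After scaling steady currents to their fully digested values, I'll fit all mixes together to [1 − pa − (1 − p)b]^4 for shared channels, then to p(1 − a)^4 + (1 − p)(1 − b)^4 for separate ones. I'll trust a model only if its residuals hold up at every dose. Even then, I won't have proved independent assembly.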